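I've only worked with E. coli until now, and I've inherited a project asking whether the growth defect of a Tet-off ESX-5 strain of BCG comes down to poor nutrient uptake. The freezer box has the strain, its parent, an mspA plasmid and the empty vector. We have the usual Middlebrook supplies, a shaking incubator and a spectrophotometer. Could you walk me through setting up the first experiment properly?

Start by testing whether MspA, a porin that admits small hydrophilic nutrients, rescues growth when ESX-5 is off. Compare parent and Tet-off strains, each with mspA or empty vector, with and without anhydrotetracycline (ATc). Use three transformants each, giving 24 cultures.

Check that the resistance markers are compatible, borrow an electroporator, and allow three to four weeks for colonies on selective 7H10 with OADC. Follow local BCG containment rules, usually BSL-2.

Grow starters to OD600 0.5 to 0.8 in 7H9 with 10% ADC, 0.2% glycerol, 0.05% Tween 80 and antibiotics. For the test, make 7H9 from its ingredients, keeping iron but omitting copper and zinc. Either can mask rescue by inhibiting a porin-expressing ESX-5 knockdown in M. tuberculosis, and plausibly BCG. Add 0.5% glycerol, 0.01% tyloxapol and matched antibiotics, without ADC or Tween.

Wash the cells, inoculate 10 mL at OD 0.05 and shake at 37°C and about 100 rpm. Add solvent or ATc, starting at 100 ng/mL unless the strain notes specify otherwise, and keep cultures dark because ATc is light sensitive.

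Read OD daily for two to three weeks, mixing well and diluting above 0.8. BCG doubles roughly daily at best, so overnight turbidity means contamination. Depletion takes several generations, so dilute back to 0.05 with fresh ATc around day five, replenish ATc weekly, and save pellets to confirm repression by RT-qPCR.

If MspA improves the repressed strain's growth rate much more than the parent's, that supports an uptake defect, which a direct uptake assay can then test. If it doesn't, confirm MspA expression before abandoning the idea. Before switching to commercial 7H9, add each metal back separately, since the porin knockdown may lag even without ATc while the parent with MspA grows normally.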